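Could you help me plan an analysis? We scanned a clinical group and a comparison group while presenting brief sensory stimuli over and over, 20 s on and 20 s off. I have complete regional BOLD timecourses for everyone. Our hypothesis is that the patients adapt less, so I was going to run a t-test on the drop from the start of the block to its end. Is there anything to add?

Yes, add the signal after the block ends. Each stimulus is followed by an undershoot, and these pile up under later responses. If your patients have shallower undershoots, their drop will be smaller even with normal adaptation. I would proceed as follows.

First, express the data as percent change from the last 4 s before onset, making sure the signal has settled there. Extract each person's transient (4–6 s), sustained (12–20 s) and offset (26–30 s) means, checking those windows against the pooled curve. Test each by group, along with your drop.

Next comes the crucial comparison. If offsets might differ, match patients to controls on offset and retest the sustained response. Supplement that with sustained ~ group + transient + offset. A surviving gap supports your hypothesis, provided confidence intervals show comparable transients and offsets. A vanishing gap leaves it unproven, since adaptation and undershoot could share a cause.

Finally, because the supporting evidence is thin, simulate your own timing with no adaptation, varying only undershoot depth to mimic each group's offset. See whether that alone produces a plateau gap.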